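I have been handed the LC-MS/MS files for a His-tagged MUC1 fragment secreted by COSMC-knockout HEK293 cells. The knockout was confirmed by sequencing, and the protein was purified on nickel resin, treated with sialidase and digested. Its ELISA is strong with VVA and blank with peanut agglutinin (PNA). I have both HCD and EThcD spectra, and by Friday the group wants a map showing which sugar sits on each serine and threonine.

I should search for core 1 (Hex1HexNAc1, +365.1322 Da) alongside Tn (HexNAc, +203.0794 Da) from the first pass. Both will be variable on serine and threonine, with mixtures allowed and enough modifications to fill every site.

Tn alone is tempting, but these cells have only lost a chaperone. The synthase gene, C1GALT1, is intact, and a little enzyme might still fold. MS can detect core 1 that a PNA ELISA misses, so a narrow search could make my map look falsely uniform.

Nickel purification helps, since VVA enrichment could have hidden those forms. For each hit, I will want a precursor 162.0528 Da above its all-Tn counterpart, an oxonium ion at m/z 366.140, and EThcD fragments that place the glycan. Sites I cannot resolve will be marked ambiguous.

The folding idea is untested and labs differ on whether they find any core 1, so my own spectra must decide. If the group needs material entirely free of it, I will propose knocking out C1GALT1 and verifying that product.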